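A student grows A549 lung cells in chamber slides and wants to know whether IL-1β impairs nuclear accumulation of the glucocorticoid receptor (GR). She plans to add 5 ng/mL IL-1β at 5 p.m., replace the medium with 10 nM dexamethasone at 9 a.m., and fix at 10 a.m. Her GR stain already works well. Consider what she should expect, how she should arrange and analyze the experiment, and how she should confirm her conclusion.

Question 1. Why can the usual design, overnight cytokine followed by fresh steroid medium, miss real inhibition?

The medium change removes the cytokine, and inhibition appears to require both earlier exposure and continued signaling. She should expect roughly 100% of the steroid-only nuclear signal as planned, but about 70% if she adds IL-1β again at 9 a.m. Giving it only at 9 a.m. should do little. Overnight receptor depletion is modest and cannot be relied on to carry the effect through washout. Before borrowing a published effect size, she should write down the contents of each medium in both protocols, because "sustained" exposure may include the challenge.

Question 2. Which arms and calculations does she need?

She needs four dexamethasone arms with identical medium changes: steroid only, pretreatment only, co-treatment only and continuous IL-1β. Vehicle and cytokine-only wells serve as controls. Each arm is expressed as 100 × its nuclear intensity / steroid-only nuclear intensity. Across independent experiments, she estimates (continuous − pretreatment only) − (co-treatment only − steroid only). A negative value indicates more than additive inhibition. She should report nuclear and cytoplasmic intensities separately and measure total GR, since receptor loss may accompany altered transport.

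Question 3. How should she check the outcome?

She should confirm a decrease by fractionation and immunoblotting, IL-1β titration, and reversal with 1 µg/mL IL-1 receptor antagonist. Functional resistance needs several genes, because FKBP51, TTP and IRF8 induction can fall while GILZ and DUSP1 are spared. A null washout result should be read against a continuous arm that shows inhibition, and it does not exclude a small decrease. The expected sizes rest on one cell line and one washout schedule, and longer exposures or other cytokines may leave lasting effects. She can test persistence by varying the interval between washout and challenge.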